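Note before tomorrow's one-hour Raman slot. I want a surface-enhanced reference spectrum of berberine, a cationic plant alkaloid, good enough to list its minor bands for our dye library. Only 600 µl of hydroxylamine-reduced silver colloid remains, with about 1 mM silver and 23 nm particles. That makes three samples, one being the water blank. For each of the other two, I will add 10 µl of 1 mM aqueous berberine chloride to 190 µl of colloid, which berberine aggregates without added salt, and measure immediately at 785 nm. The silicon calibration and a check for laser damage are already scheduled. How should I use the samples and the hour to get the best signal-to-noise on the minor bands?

My first instinct is to make two identical samples and average for as long as possible. That assumes this dose gives a strong signal that lasts, whereas all I know is that berberine aggregates the colloid.

Ten microlitres of 1 mM in 200 µl gives 50 µM. How much can the silver hold? A millimole occupies about 0.01 cubic centimetres, which as 23 nm spheres provides roughly 2.7 square metres per litre. Allowing half to one square nanometre per molecule, a monolayer takes about 5 to 9 µM. I would be adding five to ten times that.

Could the excess be harmless? Free berberine should contribute little at 785 nm, and full coverage does put plenty of molecules in the gaps between particles. But this cation is also my aggregating agent. Rapidly neutralising the negative particles could drive them past useful small clusters into large clumps that settle out of the beam. Crowding could also change molecular orientation and the weak bands I want to list. Extra dye brings little extra coverage, and long averaging might mostly collect noise.

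The opposite risk is that too little berberine fails to aggregate the silver, and isolated particles this small enhance poorly at 785 nm. That argues against simply guessing a low dose. However, I can always add more, while I cannot reverse aggregation. Calibration and laser damage are already covered, so dose is where my scarce colloid can do most good. I think the optimum probably lies below 50 µM, though my area estimate cannot locate it precisely.

Tomorrow I will bring diluted stocks and run the blank first. I will then spend about twenty minutes stepping one sample through roughly 1, 2, 5, 10 and 50 µM with small additions, watching a minor band against the noise and stopping when it clearly deteriorates. The last sample gets the best dose in a single addition. I will record it in short, separately saved frames for the remaining time, average only the strong, stable stretch, and list bands that recur in both samples but not in the blank.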